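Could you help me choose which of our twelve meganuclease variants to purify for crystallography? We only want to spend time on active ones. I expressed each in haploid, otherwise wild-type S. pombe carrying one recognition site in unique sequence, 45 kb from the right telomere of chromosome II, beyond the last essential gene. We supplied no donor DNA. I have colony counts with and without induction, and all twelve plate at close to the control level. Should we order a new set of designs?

Your site has nothing essential beyond it, so even efficient cutting may kill almost nothing. The cell can discard the tip and degrade roughly 20 kb inward to a repeat, which recombines with another chromosome end. The target is then gone. Keep your designs, and retest them at an internal site such as lys1, with essential genes on both sides and no nearby flanking direct repeats. Confirm cutting and killing with a known active enzyme. Then purify the variants with the lowest induced-to-uninduced colony ratio, normalized to a no-site control.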